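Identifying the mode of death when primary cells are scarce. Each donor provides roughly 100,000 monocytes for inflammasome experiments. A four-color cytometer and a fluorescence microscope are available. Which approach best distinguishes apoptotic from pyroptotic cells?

Live imaging is best, because it needs few cells and shows the order of events. Endpoint flow confuses pyroptotic with late apoptotic cells.

1. Plate 8,000 to 10,000 monocytes per well in a 384-well imaging plate, with PI and a caspase-3/7 reporter.
2. Run duplicates of untreated, stimulated, stimulated plus inhibitor (MCC950 for NLRP3, otherwise VX-765) and staurosporine wells.
3. Image at 37°C every five minutes for four to six hours, or every 30 minutes from the incubator.
4. Score ballooning with abrupt, inhibitor-sensitive PI entry as pyroptosis, and shrinkage, blebbing and reporter signal before PI as apoptosis. Reporter signal alone isn't enough, since pyroptotic cells may turn positive as PI enters. This varies between labs and systems, so check the timing in your monocytes.

Use the cells fresh, since cultured monocytes undergo spontaneous apoptosis, and save the supernatants for IL-1β.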